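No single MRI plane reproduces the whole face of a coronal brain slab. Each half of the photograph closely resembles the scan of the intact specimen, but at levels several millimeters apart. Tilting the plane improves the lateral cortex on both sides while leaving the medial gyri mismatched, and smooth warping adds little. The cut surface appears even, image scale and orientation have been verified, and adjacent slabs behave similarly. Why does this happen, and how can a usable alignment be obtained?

The likeliest cause is that the hemispheres moved relative to each other between scanning and slicing. They are joined only by the commissures and deep midline structures, so one can slide or rotate by several millimeters while the gap between them opens or closes. The knife then makes a flat cut through two different anatomical levels.

In MRI coordinates, that cut is two surfaces with a step at the interhemispheric fissure. Tilting a single plane reaches the right levels laterally, but cannot separate the medial gyri, which lie almost side by side. Smooth warping fails for the same reason. A stepped knife cut could look similar, but would normally leave a ridge and vary between slabs.

The remedy is to align the hemispheres independently:

1. Mask left and right in both the photograph and the MRI volume, dividing the callosum at the midline. Handle any brainstem or cerebellum separately.

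2. Fit each half rigidly to its own hemisphere, with independent position and tilt, keeping the verified scale. Start from the levels you have already identified, or use eight to ten well-spread landmarks per side.

3. Compare the fits across adjacent slabs. Matching medial gyri and a constant or gradually changing offset support the diagnosis. You can then fit each hemisphere as a stack, constrained by slab order and thickness.

4. Refine each side with an affine fit, then optimize in-plane and through-plane displacements together at sparse control points. Allow roughly 7 mm through-plane, since in-plane warping cannot correct a wrong depth.

5. Blend the two finished transforms across a narrow midline band, so blocks spanning it have no seam. Adjust the width until the callosum aligns without the mapping folding.

6. Validate on landmarks left out of the fit, particularly in the cingulate. Errors of about 1 to 2 mm are a reasonable target with a 1 mm scan.

Map samples through the blended transform, which follows each side's own fit away from the midline. The callosum and other connecting tissue may have sheared, so give them greater uncertainty and a local fit if needed. If a hemisphere still aligns poorly, register just the region around each sample using nearby sulci and vessels.

For future specimens, scan and slice in the same supporting mold or agar block, or separate the hemispheres before scanning.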